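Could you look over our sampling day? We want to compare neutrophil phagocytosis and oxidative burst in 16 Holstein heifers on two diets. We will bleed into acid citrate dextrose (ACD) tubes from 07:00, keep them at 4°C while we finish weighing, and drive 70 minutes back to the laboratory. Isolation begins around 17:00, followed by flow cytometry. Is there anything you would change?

Move isolation to 10:00 at the latest, three hours after the first bleed. Neutrophils enter apoptosis even in chilled blood from healthy cattle, and ACD protects them no better than EDTA. Expect about nine in ten to be viable through three hours, four in five at six, and a third or more to be apoptotic by twelve. Your evening assay would partly measure storage damage.

Send the tubes ahead with a driver. Subtracting 70 minutes of travel, 20 for packing and handover, and a 20-minute margin from 180 leaves 70 minutes for bleeding. If that is too short, use two mornings with both diets represented on each. Alternate diets through the chute and record every tube's delay.

Stain with a granulocyte marker, annexin V and propidium iodide, excluding only debris by scatter. Viability is double-negative neutrophils divided by all neutrophils. Keep assay glucose fixed and report it.

The three-hour limit rests on limited evidence, so first process paired tubes immediately and at your longest delay, and count how many preparations reach 80% viability.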